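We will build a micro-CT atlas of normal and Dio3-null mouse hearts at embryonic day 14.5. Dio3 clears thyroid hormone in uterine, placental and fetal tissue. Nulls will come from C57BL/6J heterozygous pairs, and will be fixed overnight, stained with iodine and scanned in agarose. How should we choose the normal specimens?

The handiest candidates, littermates, share the mutants' surroundings. A reference affected by those surroundings makes real damage look small. Antiviral coatings can similarly seem useless beside bare steel, which itself depletes some viruses during long wet contact.

Here the shared setting is the pregnancy. Wild types from Dio3 intercrosses can be delayed or have heart defects, probably through altered hormone exposure, so the atlas could label abnormal anatomy as normal. Amend the draft as follows.

1. Take normal specimens from concurrent wild-type × wild-type matings, matched for colony, age and parity.
2. Scan intercross wild types too, as a separate group.
3. Score blind, comparing within litters and between crosses.
4. Check both crosses near term before calling an open septum a lasting defect.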